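Large stem cells in the fruit fly intestine have more convoluted outlines than small ones. The cell-death inhibitor DIAP1 can enlarge these cells, though nobody knows why, and so can imitate a shape defect. Investigators therefore compare cells of similar size.

Software that predicts protein interactions can look excellent by favouring proteins that pair with themselves, an unusually safe bet. Its talent for finding new partners emerges only when self-pairs are scored separately. Both measures respond to a side characteristic, and both become interpretable when like is compared with like.

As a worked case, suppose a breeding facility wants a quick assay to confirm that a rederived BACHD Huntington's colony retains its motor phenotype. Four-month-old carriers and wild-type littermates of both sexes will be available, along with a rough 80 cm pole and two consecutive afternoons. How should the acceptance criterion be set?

The obvious criterion, slow descent, relies on a total that different behaviours can produce, and such totals favour any group inclined to the cheaper one. Sliding may do for a mouse what self-pairs do for a predictor. Affected carriers could look agile, and a sound colony be rejected. Unlike self-pairs in a search for new partners, however, slides may be evidence of the very property sought, so they must be counted as well as separated.

BACHD mice of this age can descend faster than wild-types while being motor-impaired. Because laboratories do not all agree, the facility should first obtain age-matched carriers and wild-types from an established colony and allow extra time to check the direction on its own pole. It should train on the first afternoon and film five trials, at least 30 minutes apart, on the second. Slides, falls and controlled descent times are then compared by two-sided tests, and the colony is accepted if it reproduces the established pattern of errors and times, even when carriers finish first.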